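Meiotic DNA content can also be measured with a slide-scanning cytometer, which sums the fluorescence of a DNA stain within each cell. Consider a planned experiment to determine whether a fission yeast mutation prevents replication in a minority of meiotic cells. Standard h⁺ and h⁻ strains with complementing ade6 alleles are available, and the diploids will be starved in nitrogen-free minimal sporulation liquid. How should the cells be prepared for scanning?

The usual approach selects ade6-complemented diploids and counts unreplicated cells, but this can count cells that never entered meiosis as blocked. Even wild-type cultures can contain cells that mate or lack expression of one mating type, probably from mat1 instability. Images help exclude fused pairs, but DNA staining does not reveal mating-type expression.

To measure a partial block, use nonswitching H1Δ17 parents whose P and M alleles are linked to different antibiotic markers. Cross them on malt extract and streak onto yeast extract with both antibiotics a day later. Starve fresh double-resistant clones, and scan a time course.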